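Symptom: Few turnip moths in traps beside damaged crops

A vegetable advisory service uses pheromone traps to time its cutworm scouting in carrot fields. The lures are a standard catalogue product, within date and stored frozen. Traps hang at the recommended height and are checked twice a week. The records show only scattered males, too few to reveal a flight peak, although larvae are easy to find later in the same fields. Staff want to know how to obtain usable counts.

A trap count arises when flying males encounter a synthetic odour and follow it as they would a calling female. It therefore reflects both abundance and how well the bait matches the local signal. Turnip moth pheromone blends vary geographically, so a fresh, reputable lure may still be mismatched. Adding traps multiplies the labour while leaving each one just as weak.

1. Find out what local females emit. Use a published profile for your population, or have their volatiles analysed by gas chromatography and mass spectrometry. This step matters most, because comparing catalogue products alone may never put the right blend in the field.
2. Have candidates made to match that profile. Be willing to omit a standard ingredient, however familiar, if local females produce little or none. Include the same candidate with and without that ingredient. Otherwise you cannot tell whether its removal or another change explains any gain.
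3. Compare the candidates with the current product in fields with a history of damage. Ten randomized complete blocks are a reasonable start. Keep trap type, height and dispenser type constant, and space traps widely enough to limit interference.
4. Identify the catch and total it per trap by species and sex. Altered blends can attract similar-looking moths. Note beneficial insects too.
5. If a sample is lost, discard that date for its entire block, so that all lures have equal exposure.
6. Fit the Poisson mixed model count ~ lure + (1 | block). Check for overdispersion and use a negative binomial model if needed. Follow a likelihood ratio test of lure with Tukey-adjusted contrasts.
7. Divide the count you need by the best lure's catch per trap to size the network.

The gain cannot be predicted from other species, so repeat the comparison in another season. Recalibrate any action thresholds that were set with the old lure.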